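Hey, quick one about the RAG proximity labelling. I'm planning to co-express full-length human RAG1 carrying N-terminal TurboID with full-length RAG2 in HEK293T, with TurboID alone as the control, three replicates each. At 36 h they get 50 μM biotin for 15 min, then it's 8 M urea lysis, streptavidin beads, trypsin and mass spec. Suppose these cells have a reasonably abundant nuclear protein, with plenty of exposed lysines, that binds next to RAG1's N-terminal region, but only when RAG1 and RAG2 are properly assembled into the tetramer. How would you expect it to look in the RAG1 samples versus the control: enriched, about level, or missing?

I'd expect it to be enriched in the RAG1 samples.

Since binding needs the tetramer, the thing to consider is whether TurboID could prevent assembly. It would have to disrupt most of the complexes to erase the signal, and that's unlikely in this position. The tetramer is held together by the RAG1 and RAG2 cores, and RAG1's core starts nearly 400 residues from the tag, with flexible sequence in between. RAG1 also generally tolerates bulky N-terminal partners such as MBP. With RAG2 co-expressed, you should have assembled complexes for your protein to bind.

Once bound, it sits right beside the enzyme, within the labelling radius of roughly 10 nm, and has plenty of lysines to label. Fifteen minutes with 50 μM biotin is enough for TurboID, and the label is covalent, so it survives urea lysis. Free TurboID will label some of an abundant protein through random encounters, so expect some in the controls, with a higher intensity across your RAG1 replicates.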